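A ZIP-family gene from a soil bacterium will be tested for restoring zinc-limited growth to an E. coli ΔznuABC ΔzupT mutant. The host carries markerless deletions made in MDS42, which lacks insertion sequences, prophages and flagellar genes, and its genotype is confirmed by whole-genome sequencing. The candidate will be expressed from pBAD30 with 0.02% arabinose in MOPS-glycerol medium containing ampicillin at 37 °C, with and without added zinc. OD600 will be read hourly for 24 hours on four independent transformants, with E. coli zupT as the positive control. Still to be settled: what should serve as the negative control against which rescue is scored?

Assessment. The negative control has to show how much this host grows under the test conditions without the candidate protein. Untransformed cells cannot do so, because they would not survive the ampicillin. Uninduced candidate cultures are also unsuitable, since slight promoter leakage may supply enough transporter to meet a trace requirement, and repressing with glucose would change the carbon source. That points toward empty vector, provided the host and medium introduce nothing it would miss.

MDS42 descends from MG1655 and retains arabinose catabolism, unlike several customary pBAD hosts. The inducer is therefore also food, and induction may fade as density rises. However, 0.02% is a small carbon supplement beside a normal glycerol supply, and an induced vector control receives the same amount. Substantial depletion requires appreciable growth, by which point rescue should be emerging, while the zupT control shows whether the induction regime is adequate.

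The deletions also leave some zinc entry through less specific routes, and MOPS medium carries trace zinc, so the mutant may grow slowly without help. Empty vector measures that background directly, and added zinc establishes whether zinc is what limits it. Suppressors are an unlikely source of false rescue, as the deletions cannot revert, the host lacks insertion sequences, and four independent transformants would expose a sporadic event.

A transport-dead variant would match the burden of making a membrane protein more closely. Yet that burden usually reduces growth, would be visible in the zinc-supplemented cultures, and is unlikely to imitate rescue. In an uncharacterized ZIP, a chosen substitution might also leave residual activity or disrupt folding, making it a less dependable baseline for a question about growth.

The negative control will therefore be the same ΔznuABC ΔzupT host carrying empty pBAD30, as four independent transformants in identical medium with ampicillin and 0.02% arabinose, with and without added zinc. Rescue will be scored as improved growth over that control under zinc limitation. Confidence in this choice is high, and no further control is needed.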